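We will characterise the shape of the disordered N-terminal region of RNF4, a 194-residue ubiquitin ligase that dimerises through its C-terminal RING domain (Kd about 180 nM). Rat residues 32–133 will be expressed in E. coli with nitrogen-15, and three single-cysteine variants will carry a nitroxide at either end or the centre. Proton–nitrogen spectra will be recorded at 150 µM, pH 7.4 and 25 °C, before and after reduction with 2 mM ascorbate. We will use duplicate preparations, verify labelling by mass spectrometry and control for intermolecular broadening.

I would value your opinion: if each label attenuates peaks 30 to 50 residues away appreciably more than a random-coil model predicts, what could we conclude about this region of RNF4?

The natural reading is that this region is more compact than a random coil. Nitroxides broaden peaks within roughly 2–2.5 nm, so excess attenuation from all three sites, with intermolecular effects controlled, indicates transient long-range contacts.

Could omitting the RING, and hence dimerisation, mislead you? It would have to sequester or stretch much of this segment to abolish those contacts. Tethering a disordered chain by one end to a small domain is more likely to adjust their populations, and contacts seen without the RING are intrinsic to the sequence.

The reading holds: this region samples compact conformations in which distant segments approach one another, without implying a stable fold.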